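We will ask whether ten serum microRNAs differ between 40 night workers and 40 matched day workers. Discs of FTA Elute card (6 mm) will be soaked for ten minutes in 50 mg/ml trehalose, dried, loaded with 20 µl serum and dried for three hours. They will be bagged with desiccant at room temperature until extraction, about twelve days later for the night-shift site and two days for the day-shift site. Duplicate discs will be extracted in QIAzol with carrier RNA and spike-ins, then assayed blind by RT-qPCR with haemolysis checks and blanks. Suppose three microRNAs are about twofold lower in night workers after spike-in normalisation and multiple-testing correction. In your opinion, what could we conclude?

My first thought is that the night workers' discs wait ten days longer, and spike-ins added at extraction cannot see anything lost beforehand. Could storage produce the result? It would have to remove half of each affected microRNA between day two and day twelve, implying a half-life of about ten days or less.

That seems too fast for these conditions. Ribonucleases and chemical hydrolysis both need water and molecular mobility, and these discs are dried, embedded in trehalose and kept with desiccant. MicroRNAs are also small targets for strand breakage. The soak may wash out some of the card's protective chemicals, but that would matter most while the serum is wet, a period both groups share. I would also expect substantial decay to pull down much of the panel, so seven unchanged microRNAs would be some reassurance. Unless the bags became damp, I think storage is an unlikely source of a twofold difference.

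Next I wonder about the groups coming from different sites. Haemolysis is checked, but clotting time and centrifugation can alter platelet-derived microRNAs, and collection time can matter for rhythmic ones. Nothing given shows that these differ, though I would compare the collection records, especially if the three are abundant in platelets. Matching also cannot remove every difference between two workforces.

I would conclude that these three microRNAs are probably about twofold lower in the serum of these night workers, assuming comparable blood collection. That is an association, and it does not establish that night work caused it. I would report the unequal storage times, and pooled serum held on discs for two and twelve days would be a cheap confirmation, but I would expect the finding to survive it.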